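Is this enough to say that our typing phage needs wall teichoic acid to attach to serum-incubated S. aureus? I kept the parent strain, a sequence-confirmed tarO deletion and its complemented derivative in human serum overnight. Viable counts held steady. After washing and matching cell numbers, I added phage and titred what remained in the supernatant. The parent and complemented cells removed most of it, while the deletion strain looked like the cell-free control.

Such titres arise when phage bind cells carrying their receptor and are spun down with them, while unbound phage stay in the supernatant. Serum experiments can mislead when an inhibitor is assumed to retain its broth potency, since nondividing cells may keep accumulating teichoic acid. That calls for comparing inhibitors and measuring the polymer.

Your strain lacks tarO, so it cannot begin making the polymer in either medium. Calculate adsorption as 1 − (supernatant titre/cell-free titre) and report the requirement as usual, supported by the restored binding on complementation.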